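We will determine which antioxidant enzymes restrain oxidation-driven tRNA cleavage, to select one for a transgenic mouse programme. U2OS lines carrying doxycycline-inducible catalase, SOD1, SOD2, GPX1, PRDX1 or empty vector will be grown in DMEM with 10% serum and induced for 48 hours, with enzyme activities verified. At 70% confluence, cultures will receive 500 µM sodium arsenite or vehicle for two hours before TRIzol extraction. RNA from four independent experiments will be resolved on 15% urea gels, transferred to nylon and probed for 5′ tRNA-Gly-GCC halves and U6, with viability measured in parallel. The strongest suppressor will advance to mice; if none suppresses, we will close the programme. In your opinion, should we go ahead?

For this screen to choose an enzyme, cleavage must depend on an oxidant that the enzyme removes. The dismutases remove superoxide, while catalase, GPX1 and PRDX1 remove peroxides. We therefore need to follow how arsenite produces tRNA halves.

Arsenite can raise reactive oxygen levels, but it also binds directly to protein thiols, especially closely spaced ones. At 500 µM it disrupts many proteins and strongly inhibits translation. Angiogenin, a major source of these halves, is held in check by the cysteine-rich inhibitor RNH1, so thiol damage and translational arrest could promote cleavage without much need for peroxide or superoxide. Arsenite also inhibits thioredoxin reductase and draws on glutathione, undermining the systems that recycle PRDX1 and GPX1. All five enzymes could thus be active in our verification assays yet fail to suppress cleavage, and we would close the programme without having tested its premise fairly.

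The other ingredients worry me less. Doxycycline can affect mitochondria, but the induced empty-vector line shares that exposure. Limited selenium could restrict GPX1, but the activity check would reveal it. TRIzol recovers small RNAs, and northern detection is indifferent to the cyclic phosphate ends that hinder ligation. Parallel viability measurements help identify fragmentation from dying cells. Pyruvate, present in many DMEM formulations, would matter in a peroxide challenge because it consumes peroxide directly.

Removing pyruvate would not make peroxide a sufficient replacement, however. Cells clear a single dose quickly, it offers the dismutases no substrate, and we cannot assume that it frees the nucleases. What we need is a sustained source of both oxidants inside the cell, with enough cleavage for suppression to be measurable. Menadione is a sensible choice, since its redox cycling makes superoxide that is then converted to peroxide.

How would we know that its halves really come from oxidation? Calling it an oxidant is no more proof than it is for arsenite. We need to see an antioxidant remove the band, or a flat result across five lines will remain uninterpretable. Findings with these stressors are mixed across laboratories, so that check belongs in our own cells.

I would replace arsenite with menadione, beginning around 100 µM for two hours, and make the screen conditional on a rescue pilot in the empty-vector line. The induced halves should disappear with 5 mM N-acetylcysteine and also fall with a non-thiol antioxidant, because thiols can react with menadione directly. Once that holds, we can rank the enzymes.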